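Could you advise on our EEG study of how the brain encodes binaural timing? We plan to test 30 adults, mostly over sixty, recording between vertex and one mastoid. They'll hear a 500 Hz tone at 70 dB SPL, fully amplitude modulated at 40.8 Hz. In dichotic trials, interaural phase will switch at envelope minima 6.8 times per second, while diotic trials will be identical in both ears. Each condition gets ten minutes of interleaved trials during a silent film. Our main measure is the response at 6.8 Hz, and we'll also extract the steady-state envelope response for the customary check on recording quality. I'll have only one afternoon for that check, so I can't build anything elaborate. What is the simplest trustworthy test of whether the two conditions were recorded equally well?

The obvious test is to compare the 40.8 Hz envelope response between conditions, since both have the same envelope. That only works if the phase switches leave this response alone.

Here they may not. Because 6 × 6.8 = 40.8, the sixth harmonic of the switching response falls exactly on the envelope frequency, where it could add or subtract according to its phase. The switches might also briefly disturb the envelope response itself. Placing them at envelope minima limits acoustic clicks but prevents neither neural effect. Equally good recordings could therefore give different amplitudes, and signal-to-noise ratios would inherit that ambiguity.

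Age, hearing loss and electrode placement are shared within each listener, and interleaving should balance drowsiness and electrode drift. What remains is mainly unequal movement or muscle noise, which you can measure at frequencies the stimulus doesn't drive.

I would therefore compare residual noise in the spectra you already compute. Average equal numbers of accepted epochs per condition, each containing a whole number of switching cycles. Take the mean power in about five bins on each side of 6.8 Hz, excluding the response bin, and express each listener's dichotic-to-diotic ratio in decibels. Plot the 30 values and calculate their mean and 90% confidence interval. Call the recordings comparable if that interval lies within a margin chosen beforehand, for which ±2 dB is a reasonable judgement.

I am fairly confident that the noise will match, but unsure whether the envelope amplitudes will. Report the 40.8 Hz response as evidence that you recorded auditory activity, without treating a difference between conditions as a recording fault.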